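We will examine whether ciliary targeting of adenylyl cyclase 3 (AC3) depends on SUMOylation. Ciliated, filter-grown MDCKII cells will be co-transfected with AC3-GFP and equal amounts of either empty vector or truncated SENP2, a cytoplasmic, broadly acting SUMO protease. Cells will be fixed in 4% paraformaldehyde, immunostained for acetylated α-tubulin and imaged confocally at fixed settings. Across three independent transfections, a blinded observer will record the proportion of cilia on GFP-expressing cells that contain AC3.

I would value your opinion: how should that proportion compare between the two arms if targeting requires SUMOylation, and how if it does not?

If targeting requires SUMOylation, the proportion of AC3-positive cilia should be clearly lower with SENP2 than with empty vector. If it does not, the proportion should be similarly high in both arms.

With empty vector, AC3-GFP should enter the cilia of most expressing cells. Cytoplasmic SENP2 should strip SUMO from accessible substrates, so SUMO-dependent targeting would fail, leaving GFP in the cell body and many tubulin-positive cilia without it. Co-transfected plasmids usually enter the same cells, so GFP is a reasonable marker of those receiving the protease. The proportion need not reach zero, since some cells will express little SENP2.

One might wonder whether such a broadly acting protease would damage the cilia themselves. However, cilia are identified independently by acetylated α-tubulin, and only those present are scored. A cell that lost its cilium would drop out of the denominator, reducing the sample without being counted as a targeting failure. Moderate shortening would also have little effect on a present-or-absent call. To mislead, the damage would have to leave recognisable cilia too stunted to score for GFP, which is unlikely during transient expression in already ciliated cells and would be evident in the same images.

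Equal DNA amounts, fixed imaging settings and blinded scoring make the comparison fair. A consistent fall across the three transfections would support the conclusion that ciliary targeting of AC3 depends on SUMOylation.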